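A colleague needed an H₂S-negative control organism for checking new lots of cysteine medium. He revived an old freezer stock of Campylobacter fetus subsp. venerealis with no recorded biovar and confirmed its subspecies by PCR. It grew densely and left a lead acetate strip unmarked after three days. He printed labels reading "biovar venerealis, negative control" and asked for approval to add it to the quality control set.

Approval should wait, because this stock could be a slow intermedius. Around a fifth of that biovar's isolates look negative after three days, even with dense growth, and such a control could later make sound medium appear faulty.

He should incubate it through day five in a sealed container alongside uninoculated medium. Most slow producers blacken the strip by then. A few never do in that time, so an unmarked strip still calls for L-cysteine transporter PCR. A 310 bp product justifies his labels, while 714 bp indicates intermedius and means choosing another control.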